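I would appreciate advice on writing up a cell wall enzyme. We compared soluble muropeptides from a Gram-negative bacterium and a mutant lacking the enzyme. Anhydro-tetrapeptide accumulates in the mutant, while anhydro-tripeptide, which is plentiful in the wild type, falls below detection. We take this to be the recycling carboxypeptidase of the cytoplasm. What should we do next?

The complete disappearance of tripeptide is what catches my eye. Cells lacking the recycling carboxypeptidase can still obtain tripeptide through wall turnover, so your wall itself may have changed through loss of a periplasmic L,D-transpeptidase.

Digest sacculi from both strains and see whether the mutant lacks tripeptide stems and 3-3 bridges. Also quantify UDP-MurNAc-tetrapeptide, whose buildup would favor your interpretation. Then compare the pair again with ampG deleted, including their culture fluid. Once fragments cannot enter the cytoplasm, a cytoplasmic enzyme should make no difference to their anhydro-tetrapeptide content.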